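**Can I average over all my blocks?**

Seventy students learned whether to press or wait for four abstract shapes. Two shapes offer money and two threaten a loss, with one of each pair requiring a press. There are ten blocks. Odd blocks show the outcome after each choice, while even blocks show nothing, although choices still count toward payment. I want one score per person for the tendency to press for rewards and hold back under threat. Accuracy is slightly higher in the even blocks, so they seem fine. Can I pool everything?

**Best answer**

Keep the two block types separate, and expect a larger Pavlovian bias where outcomes are hidden. It could be around 40% larger. Without feedback, people tend to press less mainly for loss cues. That hurts go-to-avoid but helps nogo-to-avoid, so overall accuracy can improve while the bias grows. A pooled score would hide this and would not be comparable with scores from tasks that always give feedback.

1. Calculate accuracy for each person, condition and block. Bias is (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win).
2. Code nogo, avoid and no-feedback as +0.5, and their counterparts as −0.5.
3. Fit the mixed model `accuracy ~ action * valence * block_type * centered_block_number`. A positive action × valence × block type coefficient means more bias without feedback. Keep its participant random slope if estimable, since dropping it can overstate precision.
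4. Inspect the time trend. Your hidden-outcome blocks come later on average, and practice need not reduce bias. Compare them with their neighbors too, in case learning is nonlinear.
5. Report the change in all four conditions, overall accuracy, and go minus nogo accuracy. This matters most for interpretation, because bias can rise through worse conflict performance or better compatible performance.
6. Refit with trial-level logistic regression to see whether the increase depends on the percentage scale.

An increase will not tell you its cause. Hiding outcomes may lower perceived control and favor Pavlovian responding. It may also just make people cautious, which inflates the interaction if go-to-win stays near ceiling. Compare learning models in which go bias, Pavlovian weight or both vary by block type, and measure or manipulate perceived control next time.

The evidence for this effect is thin and limited to healthy young adults, so let your own block comparison establish its size.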